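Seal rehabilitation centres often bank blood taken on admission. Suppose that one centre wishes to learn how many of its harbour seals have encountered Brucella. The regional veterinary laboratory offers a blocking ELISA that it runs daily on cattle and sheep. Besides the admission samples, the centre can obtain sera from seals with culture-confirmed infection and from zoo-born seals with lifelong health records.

A working dilution must be established for seals before any admission sample is scored. A blocking assay accepts serum from any species, but it reports every obstacle to its antibody's binding as inhibition. In dolphins, livestock dilutions of the INgezim Brucella kit make unexposed animals look positive, and 1:20 is the provisional remedy. Neither that value nor the cattle value can be assumed to suit seals.

Build a negative panel from dozens of zoo seals that have had no wild contact, no compatible disease and negative earlier serology. Rescued seals cannot serve, because their exposure is unknown. Use the culture-confirmed seals as the positive panel. Test each serum in duplicate at 1:5, 1:10, 1:20 and 1:40, and convert optical density (OD) to percent inhibition with 100 × (1 − sample OD / negative control OD). Plot both panels against the kit's cut-off.

Reject every dilution at which a known negative reacts. From the rest, adopt the one that retains the most infected seals, since overdilution erases real responses. Confirmed cases are usually scarce, so quote confidence intervals and seek fresh reference sera to test the choice.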